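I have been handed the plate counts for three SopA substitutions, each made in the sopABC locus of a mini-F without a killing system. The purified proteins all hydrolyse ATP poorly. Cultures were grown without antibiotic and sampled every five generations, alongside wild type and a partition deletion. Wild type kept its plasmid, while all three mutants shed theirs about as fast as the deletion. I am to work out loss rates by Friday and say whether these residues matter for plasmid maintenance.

My first question is whether the construct could be hiding anything. When partition genes sit beside their centromere, a substantially weakened protein can still give nearly normal stability. If these mutants had looked stable, I would also supply each operon from a separate low-copy vector to a centromere-only plasmid.

But all three already behave like the deletion. That is the ceiling for simple failure of partition, so there is no concealed defect for a more sensitive layout to reveal. I will analyse the counts I have.

First, I will calculate the plasmid-bearing fraction, F, as resistant colonies divided by total colonies tested. I will get the generations in each passage from the base-two logarithm of the increase in viable cells, and add them up to obtain n.

Second, I will calculate loss per generation for each independent culture as L = 1 − (Fₙ/F₀)^(1/n), where F₀ is the fraction when antibiotic was removed. The early samples deserve most weight. At 5% loss, F halves in about fourteen generations, and late samples give any growth advantage of plasmid-free cells time to distort the estimate.

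Third, I will tabulate each rate with its spread between cultures and its ratio to wild type, putting the deletion alongside. If wild type yielded too few plasmid-free colonies for an estimate, its rate gets an upper bound and the ratios get lower bounds.

Fourth, before blaming hydrolysis, I will ask for protein levels and plasmid copy numbers, and for evidence that DNA binding, SopB binding and self-association are intact. A misfolded protein could produce the same plates.

Friday's report can say that each substitution severely impairs maintenance, with the mechanism depending on those checks. I will not rank the three on small differences near the ceiling, and I do not need new constructs.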